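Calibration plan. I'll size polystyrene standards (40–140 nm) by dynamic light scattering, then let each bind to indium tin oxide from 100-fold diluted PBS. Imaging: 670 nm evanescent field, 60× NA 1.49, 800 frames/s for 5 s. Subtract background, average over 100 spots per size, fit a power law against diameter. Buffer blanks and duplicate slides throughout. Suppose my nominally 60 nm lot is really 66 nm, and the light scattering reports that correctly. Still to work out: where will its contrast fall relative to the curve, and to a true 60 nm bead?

If this calibration proved wrong despite clean blanks and matching slides, the likeliest hidden step would be treating each spot as one bead. A dimer is far below the optical resolution, would be absent from blanks, and could recur on both slides. It would give roughly twice the contrast in interferometric detection, so about 30% of spots would have to be dimers to mimic the size difference considered here.

That is unlikely. Hundredfold diluted PBS has an ionic strength near 1.6 mM, at which charged polystyrene beads repel each other strongly. Light scattering weights large objects heavily and would hardly return the correct 66 nm from a badly aggregated stock. Chance landings on the same spot are rare at sparse coverage, and they appear as separate arrivals at 800 frames per second. A few dimers would shift the mean by only a few percent.

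The evanescent field could also distort the comparison, since a larger bead extends into weaker illumination. However, the centre of a 66 nm bead is only 3 nm higher, against a decay length of roughly 100–200 nm. This costs a few percent, although it will flatten the fitted exponent somewhat across the full range.

The remaining issue is scaling. Scattered amplitude follows volume, and contrast from interference with the reflected or surface-scattered field follows that amplitude. A diameter ratio of 1.1 therefore gives 1.1³, or 1.33, before the decay correction. Pure scattered intensity would instead give up to 1.1⁶, or 1.77, and the fitted slope will show which regime applies.

Plotted at its measured 66 nm, the lot should fall on the curve, with roughly 30% more contrast than a true 60 nm bead in the expected interferometric regime. More generally, the ratio is 1.1 raised to the fitted exponent. It would appear above the curve only if plotted at its nominal 60 nm, so using the measured diameter keeps the calibration sound.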